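Anyone seeding cells onto printed spots of gene-delivery vector would expect a rinse to reduce stray transfer between spots. It can do the opposite. The explanation is untested, but the moving liquid may pick up vector or barely attached cells and set them down next door.

A pharmacologist may similarly trust a mesh weight to keep a microneedle patch in skin beneath a drug solution. The patch can lift out, and the drug is then wrongly judged unable to cross. A clamped open grid holds it while admitting liquid. Both cases warn that an arrangement may not outlast the wet steps that follow.

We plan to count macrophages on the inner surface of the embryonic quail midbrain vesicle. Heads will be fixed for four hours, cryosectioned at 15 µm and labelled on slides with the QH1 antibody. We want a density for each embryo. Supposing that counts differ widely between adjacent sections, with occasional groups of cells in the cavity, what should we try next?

Before cutting more sections, notice that nothing encloses these cells during their passage through the solutions. Wherever a light attachment meets moving liquid, one site can be emptied and another falsely populated.

Bare stretches of lining would correspond to the lifted patch, and groups in the cavity to misplaced vector. Averaging more sections would then give a more precise underestimate. For quail this is a suspicion, though in embryonic mouse brain, slide-mounted cryosections are known to lose and displace surface macrophages.

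Omitting rinses, as on the arrays, is impractical in immunostaining, so the better model is the grid, a restraint that lets reagents through. Embed the unopened brain in agarose and cut vibratome slices about 500 µm thick. Gently re-embed each slice in agarose before staining. In mice, this holds density and position close to those in vivo. Count at evenly labelled depths away from the cut faces, alongside stage-matched cryosections. If displacement is the cause, the protected slices should show higher surface density, fewer bare stretches and fewer free clumps.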